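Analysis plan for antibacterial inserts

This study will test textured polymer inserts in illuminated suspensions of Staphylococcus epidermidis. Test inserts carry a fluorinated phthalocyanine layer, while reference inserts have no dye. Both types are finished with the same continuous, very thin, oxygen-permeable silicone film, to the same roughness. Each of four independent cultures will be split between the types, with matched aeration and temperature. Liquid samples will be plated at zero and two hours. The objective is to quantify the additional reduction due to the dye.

The reference loss will be subtracted directly. That choice would be unsafe if bacteria met fluorinated dye in one arm and bare rough polymer in the other. Such a coating can nearly eliminate the loss seen on the bare material, so the reference would exaggerate the background and hide part of the killing. In this design, cells contact the same silicone finish in both arms, and the reference represents the test inserts' background.

The analysis will proceed as follows.

1. Each vessel's reduction will be calculated as L = log10(count at zero / count at two hours).
2. Within each culture, the dye effect will be L(test) − L(reference), assuming that the losses act independently.
3. The mean of the four differences will be reported with a 95% confidence interval from the t distribution, using three degrees of freedom.
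4. Samples without colonies will be assigned the detection limit, and the resulting reductions will be marked as lower bounds.

Both uncorrected reductions will appear alongside the estimate. No separate adhesion adjustment will be made.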